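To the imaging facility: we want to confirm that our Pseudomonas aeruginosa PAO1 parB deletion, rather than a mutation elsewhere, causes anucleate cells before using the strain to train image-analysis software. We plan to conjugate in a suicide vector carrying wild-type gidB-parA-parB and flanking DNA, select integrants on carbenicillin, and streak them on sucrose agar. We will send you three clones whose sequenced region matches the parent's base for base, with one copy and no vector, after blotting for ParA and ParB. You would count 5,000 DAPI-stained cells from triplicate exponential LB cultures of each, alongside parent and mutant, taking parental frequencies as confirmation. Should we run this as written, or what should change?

Your inference depends on the repair changing the par region while leaving the rest of the mutant's genome alone. A distant mutation responsible for the anucleate cells would survive the exchange, and the repaired clones would stay defective. A suppressor acquired during conjugation could mimic rescue, but is very unlikely to give parental frequencies in all three clones.

Dosage matters because excess partition protein can itself disturb segregation. However, you are restoring one copy under its native control, and the blots will show whether both proteins return. Sucrose resistance can arise through sacB inactivation, and a true second crossover can regenerate the deletion, but your sequence, copy number and vector checks exclude both.

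The exchange could also erase an unnoticed mutation in gidB or parA. For that to mislead you, the neighbouring mutation would have to cause the defect while losing ParB did nothing, which is implausible when ParA needs ParB to partition chromosomes. Any effect of the deletion on neighbouring expression or ParA stability is still a consequence of the deletion, so it falls within your claim.

As for counting, 15,000 cells per strain would yield 300 anucleate cells at an illustrative 2%, against 15 at 0.1%. Such a difference is easily resolved, and triplicate cultures capture variation between cultures. Weak DAPI staining could produce false empty cells, but the parent, grown and stained alongside, measures that background, while the mutant shows that the phenotype is detectable under the same conditions.

Please run it as written. If the three repaired clones return to parental frequencies while the mutant stays elevated, you can confidently attribute the anucleate cells to the parB deletion and use the strain for training.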